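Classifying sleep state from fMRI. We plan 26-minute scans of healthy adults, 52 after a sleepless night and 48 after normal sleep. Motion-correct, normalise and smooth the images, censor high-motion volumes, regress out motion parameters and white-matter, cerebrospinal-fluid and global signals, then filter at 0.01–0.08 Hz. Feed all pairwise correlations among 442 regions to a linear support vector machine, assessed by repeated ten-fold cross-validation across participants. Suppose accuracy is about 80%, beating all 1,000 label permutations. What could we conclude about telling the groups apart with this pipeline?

We could conclude that this pipeline distinguishes sleep-deprived from rested healthy adults well above chance, correctly classifying about four in five held-out people under these scanning conditions.

Always guessing the larger group would score 52%, and beating all 1,000 permutations gives a p value of about 0.001. With 100 participants, the 95% uncertainty on the accuracy is roughly eight percentage points either way, perhaps somewhat more because the folds share training data. Repeating the cross-validation smooths out lucky splits but adds no new people.

The 442 regions yield 97,461 correlations, so the classifier could easily fit its training set perfectly. That does not inflate the held-out score, because each test participant is absent from training, the preprocessing is done within individuals, and no features are selected using the whole sample's labels.

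Sleep-deprived people are more likely to doze during a 26-minute scan, and dozing changes connectivity. They may also move more, although censoring and nuisance regression reduce that contribution. These effects would matter if we claimed that particular connections reflect a lasting change in the awake brain. Here the claim is only that the groups can be told apart, and drowsiness is a real consequence of the sleepless night that the classifier can legitimately use.

We should report the result as successful discrimination at about 80% accuracy, with sensitivity, specificity and the permutation p value alongside.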